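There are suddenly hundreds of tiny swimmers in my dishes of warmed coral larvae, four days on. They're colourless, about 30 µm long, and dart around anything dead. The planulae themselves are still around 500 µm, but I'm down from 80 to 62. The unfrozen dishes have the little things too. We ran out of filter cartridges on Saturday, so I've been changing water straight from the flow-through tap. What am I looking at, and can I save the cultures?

They're almost certainly ciliates, probably scuticociliates from the unfiltered water, and you can likely save the cultures. They mostly scavenge, but can attack injured larvae, so your losses may reflect both warming damage and ciliates.

- Today, pipette intact larvae through three rinses into clean dishes, using fresh pipettes. Do the controls too.
- Use 0.2 µm filtered seawater from syringe or bottle-top filters. Otherwise, heat seawater to 80 °C for ten minutes, covered, then cool, aerate and match temperature and salinity.
- Remove dead material twice daily, and transfer daily at about one larva per 2 mL.

Skip chemical treatments, which could harm the planulae. A few remaining ciliates are harmless, but if they swarm living larvae or losses continue, move survivors into individual wells. Count the controls too, since similar losses there implicate the water.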